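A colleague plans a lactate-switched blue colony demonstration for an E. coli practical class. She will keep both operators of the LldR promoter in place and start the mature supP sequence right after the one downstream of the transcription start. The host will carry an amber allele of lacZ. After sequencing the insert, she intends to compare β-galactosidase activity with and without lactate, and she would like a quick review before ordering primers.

One junction needs changing before the order goes out. As drawn, the transcript carries operator RNA attached to the 5′ end of supP, and this arrangement can abolish suppression in E. coli. It is reasonable to expect RNase P to deal with the extension, since it removes natural leaders, but that expectation is unreliable here. The insert could sequence perfectly and the promoter could work while the colonies stay white.

Leave both operators where they are, and add a hammerhead ribozyme between the downstream one and the tRNA. Its 5′ arm should be the reverse complement of supP's first bases, placing the cut immediately ahead of the first tRNA nucleotide. This design has recovered inducible activity with the same promoter and suppressor. Whether it does so by removing a disabling extension or by helping RNA accumulate is unsettled.

Simply putting supP's own leader back after the operator may look easier, but it is not a demonstrated replacement. I recommend redrawing the insert with the hammerhead and then proceeding with the planned enzyme assay.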